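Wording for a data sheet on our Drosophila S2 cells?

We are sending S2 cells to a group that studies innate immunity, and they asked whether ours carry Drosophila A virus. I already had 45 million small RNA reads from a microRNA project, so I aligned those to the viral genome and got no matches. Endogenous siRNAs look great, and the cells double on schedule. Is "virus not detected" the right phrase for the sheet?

For now, write "undetermined; no viral small RNAs detected." Your alignment finds a virus only if the cells turn its RNA into small pieces. Mosquito cultures can carry densovirus without yielding such pieces, even when another infected stock of that line is full of them. Evidence for this is limited, and I can't say how well it transfers to flies, but good endogenous siRNAs and normal growth don't exclude it.

You can settle the matter on the cells you plan to ship:

1. Extract total RNA and make random-primed cDNA.
2. Amplify two separate viral regions and a host transcript such as RpL32, alongside positive and no-template controls.
3. Compare untreated, DNase-treated and RNase-treated aliquots, and include reactions without reverse transcriptase. A product that withstands DNase and needs the enzyme comes from RNA, whereas one that withstands RNase comes from DNA.

If both regions show viral RNA, report the cells as infected, whatever the alignment says. If both are negative and the controls behave, you can use your proposed phrase.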